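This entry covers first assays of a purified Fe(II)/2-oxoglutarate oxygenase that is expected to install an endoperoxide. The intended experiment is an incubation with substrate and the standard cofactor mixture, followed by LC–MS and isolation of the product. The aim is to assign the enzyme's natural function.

The usual approach adds 100 µM Fe(II) and accepts a peak of the correct mass, but that peak can be the wrong compound. Supplemented NvfI yields an isolable isomer, whereas without added iron it yields mainly its natural endoperoxide. Other peroxide-forming family members could be affected as well.

Purify your enzyme without EDTA and run otherwise identical reactions with and without the supplement. Compare retention times at the product mass, against the natural metabolite if available. Unless both reactions give the same compound, omit the iron and characterise the unsupplemented product.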